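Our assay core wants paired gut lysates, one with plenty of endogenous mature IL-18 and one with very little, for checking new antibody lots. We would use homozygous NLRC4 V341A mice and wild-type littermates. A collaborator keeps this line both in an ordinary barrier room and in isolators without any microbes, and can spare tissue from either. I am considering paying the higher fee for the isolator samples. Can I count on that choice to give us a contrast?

Order the germ-free ileum and colon. Yes, you can expect a contrast in this case, because homozygous V341A is the very genotype known to produce excess mature intestinal IL-18 without microbes. Wild-type gut depends on the microbiota for its baseline and has very little IL-18 when germ-free.

With barrier tissue alone, the two genotypes can look alike, even as littermates. You might then reject a good antibody for failing to distinguish lysates that scarcely differ.

Request age- and sex-matched animals, with confirmation of genotype and germ-free status. Using your established reagents, measure mature IL-18 per tissue weight and confirm cleavage on a blot with one mouse per lane before pooling anything. This tells you how large the gap is in your own material.

Mark the housing on every tube, since these values will not describe colonized intestine, and do not substitute another allele without testing it. Reference lysates would not justify months of rederivation, but this colony already exists, so pay the fee and bank the pairs that pass your checks.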